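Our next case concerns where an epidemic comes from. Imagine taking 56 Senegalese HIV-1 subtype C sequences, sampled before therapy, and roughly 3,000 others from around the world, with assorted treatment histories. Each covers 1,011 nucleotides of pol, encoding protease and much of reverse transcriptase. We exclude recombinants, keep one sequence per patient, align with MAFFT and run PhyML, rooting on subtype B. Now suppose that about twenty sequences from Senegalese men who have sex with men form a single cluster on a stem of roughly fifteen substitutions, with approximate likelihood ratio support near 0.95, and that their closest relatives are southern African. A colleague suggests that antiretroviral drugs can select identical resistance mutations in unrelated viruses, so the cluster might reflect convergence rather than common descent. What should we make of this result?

Your colleague's mechanism is real, so consider what one of these viruses has actually lived through. It has replicated in an untreated person, turning over every day or two, with no drug favouring changes in protease or reverse transcriptase. Once blood is drawn, replication effectively stops, and storage and transport cannot select for resistance. The sequence records a virus from a drug-free host.

Its ancestors might have met drugs in an earlier host, or a few men might have had undisclosed treatment. But resistance inherited along a transmission chain is itself common descent, and costly mutations such as M184V tend to fade without the drug. For convergence to build this cluster, about twenty unrelated viruses would each need to acquire much the same fifteen changes, outweighing their ancestry across the rest of the 1,011 nucleotides. Even a failing regimen usually selects only a handful, which differ among patients and are almost all amino acid changes, whereas much ordinary pol divergence is synonymous. Treated viruses in the global set could attract one another slightly, but that would not assemble twenty untreated Senegalese sequences on a long stem. You can confirm this cheaply by masking resistance codons and rerunning the tree, and I would expect the cluster to remain.

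The more relevant limit is where the lineage travelled unsampled. Fifteen substitutions represent very roughly a decade of pol evolution, enough time to pass through another country. Southern Africa is also heavily represented among subtype C sequences. This limits claims about the route, but leaves the cluster intact.

I would accept the cluster as common descent, most likely from a single introduction of subtype C that then spread among Senegalese men who have sex with men. Its ancestry is probably southern African, although the tree cannot show that it arrived directly, or who infected whom.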